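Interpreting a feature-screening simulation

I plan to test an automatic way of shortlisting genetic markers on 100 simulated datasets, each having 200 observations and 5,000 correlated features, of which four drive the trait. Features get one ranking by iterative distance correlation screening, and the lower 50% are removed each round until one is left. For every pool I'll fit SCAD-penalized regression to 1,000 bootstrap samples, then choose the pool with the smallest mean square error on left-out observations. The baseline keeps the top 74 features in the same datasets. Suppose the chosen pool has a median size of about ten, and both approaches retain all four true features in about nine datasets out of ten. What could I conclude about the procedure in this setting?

You could conclude that, in this setting, the procedure automatically produces a much shorter list while retaining all four true features about as often as the fixed cutoff. A typical list has about ten features instead of 74, roughly a sevenfold reduction. When all four are retained, that means about six irrelevant markers to follow up instead of 70.

The comparison is direct because both approaches use the same datasets and you know which features drive the trait. If the baseline uses the same ranking, they differ only in where they cut it. The result then indicates that the true features usually rank near the top, and that prediction error is a useful guide to where to stop.

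Halving might seem too coarse, since the pools near the end contain only about 78, 39, 20, 10 and 5 features, and the ideal size will often fall between them. To undermine your conclusion, those jumps would have to lose true features or force much longer lists. However, if the last true feature ranks seventh, the pool of ten is still available, and cutting to five should worsen prediction. There is always a pool containing all four that is less than about twice the ideal size. Your results show no apparent loss of retention against the baseline, and finer steps could save at most about six features from a list of ten, compared with the 64 already saved. The coarse steps therefore leave the conclusion intact.

Report the median and spread of the chosen sizes, both retention rates, and the number of datasets in which only one approach kept all four. With 100 datasets, a rate of 90% has a standard error of about three percentage points, so describe the result as similar retention with a substantially smaller shortlist, for the sample size, correlations and effect sizes you simulated.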